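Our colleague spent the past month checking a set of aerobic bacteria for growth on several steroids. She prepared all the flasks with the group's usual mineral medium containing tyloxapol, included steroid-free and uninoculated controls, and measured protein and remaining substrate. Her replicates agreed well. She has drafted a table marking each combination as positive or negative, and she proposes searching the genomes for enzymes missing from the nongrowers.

Her positives stand wherever net growth and steroid removal coincide. Her negatives show only that nothing was detected with tyloxapol, and close replicates cannot expose a limitation shared by every flask.

Some strain–steroid pairs work with methyl-β-cyclodextrin and fail with tyloxapol, while others do the reverse or need no help. Even within one strain, success on one steroid does not validate delivery of the next, including a more soluble one.

Before opening the genomes, she should repeat every negative both without carrier and with methyl-β-cyclodextrin. A reasonable starting level is 0.5–1.5%, provided the strain tolerates it on a known substrate. Each new condition needs its own two controls. Pairs that still show nothing should be tried with an extra growth substrate under all three delivery conditions, although removal there would not prove growth on the steroid alone.

Too few strains have been examined to predict how many entries will change. She should accept any reproducibly positive condition and label the rest as not detected, listing what she tried.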